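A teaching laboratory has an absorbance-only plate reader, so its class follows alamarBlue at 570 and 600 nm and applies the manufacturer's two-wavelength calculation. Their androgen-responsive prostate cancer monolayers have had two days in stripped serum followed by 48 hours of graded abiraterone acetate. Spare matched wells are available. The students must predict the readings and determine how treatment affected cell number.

Question 1. Which way are the readings likely to move?

Expect dye reduction to exceed vehicle and increase with dose, with DNA and ATP unchanged or a little lower. Treated cells appear to convert more resazurin apiece. Absorbance follows the same conversion as fluorescence, so it carries the same false suggestion of growth.

Question 2. Will the second wavelength or a drug-plus-dye blank fix this?

Neither will. The second wavelength handles overlap between the two dye forms, and the blank detects reactions that occur without cells. Here the additional product is real and requires cells.

Question 3. How can the class find out what happened to cell number?

They should count cells or assay DNA in the spare wells and use that as their answer. To assess the dye, they express background-corrected reduction and DNA as fractions of the stripped-serum vehicle, then take R = relative reduction / relative DNA. A reproducible R above one means more reducing activity per unit DNA. Support for this effect comes from just one laboratory, so the ratio also tests whether their line shows it.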